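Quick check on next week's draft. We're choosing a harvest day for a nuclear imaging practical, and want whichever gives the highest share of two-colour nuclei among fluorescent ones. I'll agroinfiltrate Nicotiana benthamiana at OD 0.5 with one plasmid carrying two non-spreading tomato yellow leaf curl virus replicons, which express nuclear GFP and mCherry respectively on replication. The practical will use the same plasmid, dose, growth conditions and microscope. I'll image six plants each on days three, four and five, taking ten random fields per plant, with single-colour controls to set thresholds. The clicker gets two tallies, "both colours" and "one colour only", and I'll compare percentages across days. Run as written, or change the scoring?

What I need from these counts is the day on which students will see the largest proportion of two-colour nuclei. The two tallies give that directly, as both colours divided by their sum. The question is whether pooling the single colours hides anything that could change the chosen day.

Sharing a plasmid means the replicons arrive together, but it doesn't guarantee that both start replicating in each nucleus. Chance initiation or competition could leave many nuclei only green or only red. To test independence or exclusion, I would need those classes separately, and probably the dark nuclei too. For choosing a harvest day, however, a green-only and a red-only nucleus count against it equally, so splitting them would leave every percentage unchanged.

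Slower mCherry maturation could make day three look poor, and accumulation could lift faint nuclei over threshold by day five. Those effects would distort an estimate of co-replication, but the students will see the same effects with the same plasmid, dose, conditions and microscope. They belong in the result. Bleed-through could create false doubles, and chlorophyll could confuse the red channel, but the single-colour controls and the nuclear localisation already address both.

Could the days differ through sampling alone? Random fields keep me from favouring attractive patches, and six plants per day give reasonable replication for a teaching decision. Non-spreading replicons also remove movement between cells as a complication. If two days come out nearly equal, picking the slightly worse one costs the class very little. I can find no difference between this trial and the practical that would be likely to reverse a clear ranking.

I'll run it as written, keep the two tallies, and harvest on the day with the highest two-colour percentage. I'm confident this scoring measures what the practical needs.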